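Look too late at a fast process, and you may miss it or see it backwards. Natural killer cells in mixed blood cultures make less interferon after three days in low oxygen. After a week they outperform the controls, probably because those have divided and lost output. The yardstick has shrunk.

In worm embryos, the enzyme that unwinds DNA can assemble on chromosomes, fail to start, and disappear before cell division, possibly because it is unstable. Anyone inspecting only then would blame assembly. Both errors come from events that unfolded before anybody looked.

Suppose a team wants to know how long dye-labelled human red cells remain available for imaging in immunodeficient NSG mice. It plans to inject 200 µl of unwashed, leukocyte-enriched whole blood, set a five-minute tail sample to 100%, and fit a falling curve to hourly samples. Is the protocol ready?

The opening minutes go unrecorded, so any rapid loss is silently built into the starting value. Like the vanished enzyme, departed cells seem never to have been there. Like the fading controls, the reduced reference flatters whatever is compared with it. The team would overestimate how much of its dose was circulating.

What follows is particular to this system. Human cells are already partly held out of circulation at five minutes, and with this preparation they apparently come back. Expect the red cell curve to rise above 100% over two to four hours, with no visible dip, because the dip precedes the baseline. Before proceeding, the team should map that trough with closely spaced samples from one minute. It should also add about 20 µl of washed fluorescent mouse red cells, and express each human-to-tracer ratio as a fraction of the ratio injected.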